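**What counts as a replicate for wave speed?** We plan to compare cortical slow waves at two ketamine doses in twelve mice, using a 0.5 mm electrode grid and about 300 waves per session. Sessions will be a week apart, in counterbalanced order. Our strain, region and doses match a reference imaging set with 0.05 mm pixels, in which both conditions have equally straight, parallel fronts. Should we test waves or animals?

**Best answer:** Many readers will wonder about order effects, but you have counterbalanced the sessions.

What made me pause was comparing a derived quantity between states that might differ in shape, since shape can leak into such estimates. A sparse grid makes tortuous waves seem straighter and quicker, probably by averaging over their changing directions. If one condition is more tortuous, the ranking can flip, and the grid's own planarity values won't warn you.

That takes structure hidden between the contacts, however. Your evidence of straight fronts comes from pixels ten times finer than the grid, at both of your doses. A plane wave has the same arrival-time slope whether you sample it densely or sparsely, so the ordinary comparison is appropriate.

Test animals. Take the median speed for each session, calculate the twelve within-mouse differences, and report their mean with a confidence interval.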